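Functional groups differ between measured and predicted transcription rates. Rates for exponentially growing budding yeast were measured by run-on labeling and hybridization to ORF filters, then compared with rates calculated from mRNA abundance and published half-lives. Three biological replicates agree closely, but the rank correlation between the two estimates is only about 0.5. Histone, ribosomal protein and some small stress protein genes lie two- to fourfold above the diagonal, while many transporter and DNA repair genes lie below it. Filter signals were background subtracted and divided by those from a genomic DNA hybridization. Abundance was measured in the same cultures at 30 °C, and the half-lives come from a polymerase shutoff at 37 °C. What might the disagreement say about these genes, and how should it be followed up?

My best bet is that much of the disagreement reflects gene length. Histone, ribosomal protein and small stress protein genes are short, whereas transporter and repair genes tend to be long. Genomic DNA division roughly converts signal to polymerase density, but can leave an artifact that favors short ORFs, possibly because polymerases move downstream during labeling. Replicates would share that bias.

I would follow it up in this order:

1. Plot log(run-on/predicted) against log ORF length, fit a lowess curve, and compare each group with unrelated genes of similar length and abundance. If the offsets disappear, no functional explanation is needed. Check that nobody also divided by length, which would correct for it twice.

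2. Measure the bias on your filters against coding-region Pol II ChIP from matching growth conditions, since ChIP lacks the run-on labeling step. Convert both log2 datasets to z-scores and fit lowess curves against length, separately for each probe design. If run-on falls more steeply, subtract the run-on curve minus the ChIP curve from each run-on z-score, restore the original scale and replot. Abundance can have its own length bias, particularly if oligo(dT)-primed cDNA signals were divided by genomic DNA signals.

3. Replace the half-lives with metabolic labeling values at 30 °C, since the shutoff is the next likeliest culprit. Residual transcription of heat-induced genes makes their messages look too stable, which could put the stress genes above the diagonal. However, heat hastens the loss of ribosomal protein messages, which would push those below it.

4. Include growth dilution, so that rate equals abundance × ln 2 × (1/half-life + 1/doubling time). This matters mostly for stable messages.

5. For groups that remain displaced, hybridize run-on RNA to equally sized 5' and 3' probes from a few members and matched controls. Alongside, measure synthesis with a five-minute 4-thiouracil pulse at 30 °C.

A surviving offset could be interesting, because density tracks output only if polymerases move at similar speeds and finish the gene. Judge profiles against the controls, since labeling itself can favor 3' ends. A 5' excess suggests early slowing or premature termination, while uniformly high density with modest output suggests slow elongation. Until then, I would not claim regulation specific to these groups.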